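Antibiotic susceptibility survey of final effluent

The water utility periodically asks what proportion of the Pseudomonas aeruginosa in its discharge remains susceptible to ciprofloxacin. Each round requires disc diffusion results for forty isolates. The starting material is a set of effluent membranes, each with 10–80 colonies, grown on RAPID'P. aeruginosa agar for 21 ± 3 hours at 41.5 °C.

1. Pick across brown, green, blue and mixed colonies without favouring any shade. Most of the target population is tinged brown, and purely blue or green picks would mainly supply other species, whose inhibition zones would distort the result.
2. Take about sixty colonies, or 1.5 per isolate required, because only around two thirds will be P. aeruginosa.
3. Streak each directly on RAPID'P. aeruginosa agar, no more than eight to a plate, and incubate as before. Many unwanted organisms manage to grow on a filter but fail on the medium itself.
4. Keep streaks that regrow in one of those colours. Do not rescue the quarter or so that fail, since very few are P. aeruginosa.
5. Confirm the remainder by MALDI-TOF, because about one in ten may still be another species.
6. Test pure, confirmed cultures and divide the susceptible number by the number tested, so that only P. aeruginosa enters the denominator.
7. Adjust the number picked after the first batch, as these yields are thinly supported and may vary between plants.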